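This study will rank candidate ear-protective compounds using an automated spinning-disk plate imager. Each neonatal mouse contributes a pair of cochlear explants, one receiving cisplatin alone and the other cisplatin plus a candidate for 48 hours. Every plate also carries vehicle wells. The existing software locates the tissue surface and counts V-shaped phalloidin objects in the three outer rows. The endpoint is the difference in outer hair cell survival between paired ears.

A detected object will qualify as an intact survivor only if it connects to a cell body. Cisplatin can decapitate hair cells, and the software would accept the leftover bundles however reproducibly it ran. The expected frequency, around 7% of cells, could reorder closely ranked compounds. Surface detection is adequate for comparable gentamicin exposures, where about 2% is expected.

1. All wells will receive myosin VIIa staining as a second channel, and acquisition will extend from the bundle tips to below the cell bodies.
2. Bundles will be linked to bodies in three dimensions, with a subset verified manually in single planes. Projections will not be used, because they can assign a remnant to its neighbor.
3. Linked cells, unlinked bundles and unlinked bodies will be exported separately for equal lengths at matched cochlear positions.
4. Linked counts will be expressed as a percentage of the vehicle mean for that region before paired differences are taken.

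Because the expected frequencies rest on limited evidence, no fixed adjustment will be applied. The fraction of bundles lacking a body will be measured and reported for each condition.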